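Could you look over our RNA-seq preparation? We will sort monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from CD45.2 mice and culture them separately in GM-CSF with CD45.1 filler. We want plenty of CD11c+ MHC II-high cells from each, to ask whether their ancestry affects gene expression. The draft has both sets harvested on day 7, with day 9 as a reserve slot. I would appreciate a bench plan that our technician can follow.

Keep day 7 for the MDPs, but give the GMPs three weeks. MDP-derived dendritic cells (DCs) peak by about day 7, while GMP-derived DCs peak after the second week. Both of your slots would catch the GMP wells long before their best yield. The lag appears intrinsic to the cells, so seeding more will not remove it.

1. Seed 500–1,000 progenitors with 50,000 filler cells per well in 24- or 48-well plates. Prepare enough wells of both lineages to last 21 days.
2. Exchange half the medium for fresh GM-CSF medium every three to four days.
3. Run a pilot with replicate wells counted on days 7, 14, 17 and 21, because the schedule rests on one laboratory's conditioned medium. Calculate live cells × donor fraction × DC fraction among donor cells. Use this absolute yield, since a shrinking culture can show a rising percentage.
4. Harvest MDP wells around day 7 and GMP wells at their measured peak, provisionally days 16–21. Take additional MDP wells on that same late day.
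5. Recover floating and loosely attached cells with gentle pipetting only, so that adherent macrophages stay behind.
6. Sort live CD45.2+ CD11c+ MHC II-high cells, excluding macrophage-like cells and the Ly6C-negative, CD32b-positive, MHC II-intermediate precursors.
7. Check CD32b, having confirmed that your CD16/32 blocker does not hide it. Expect early MDP-derived DCs to be mostly negative and late GMP-derived DCs mostly positive.

The late MDP wells matter for your question. By day 21, MDP-derived DCs also express CD32b and have nearly the same transcriptome as GMP-derived DCs. Comparing only the two peaks would confound ancestry with culture age, so test ancestry using samples from the same day. For the same reason, identify donor cells by CD45.2 and never by CD32b.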